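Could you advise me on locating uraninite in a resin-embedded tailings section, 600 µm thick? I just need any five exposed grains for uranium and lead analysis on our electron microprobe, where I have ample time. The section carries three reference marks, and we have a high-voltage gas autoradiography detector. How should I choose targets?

Finding your place again in the second instrument is the usual headache, but your reference marks cover that.

Picking things by appearance does admit impostors, as when pollen-counting software takes stained blobs for viable grains. Above about 100 µm thickness, air pockets can give weak hotspots, probably through electrical discharge, which travel with the section and can't reliably be rejected by spectrum. Anyone reporting abundance would need to separate steady spots from those that rise and plateau, or fade.

But you aren't reporting abundance, and your analysis itself measures uranium. A false spot may cost you a few minutes, but it cannot become one of your five grains. Make an ordinary autoradiograph, align it on the marks, and visit spots from the brightest down until you have enough.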